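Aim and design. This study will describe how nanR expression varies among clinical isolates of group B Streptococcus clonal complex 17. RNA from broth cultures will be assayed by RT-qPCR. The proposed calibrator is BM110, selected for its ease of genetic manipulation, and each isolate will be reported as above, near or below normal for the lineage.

The ease of transforming BM110 has the same cause as its atypically low nanR expression. It lacks SagCOH1II, which restricts incoming plasmids and increases nanR mRNA by methylating a site upstream of the start codon. Because roughly 90% of CC17 isolates have this system, the proposed scale would place most of the lineage above its own normal. The analysis will therefore proceed as follows.

Classification. Before expression is analyzed, all isolates and reference strains will be typed for SagCOH1II by PCR or assembly search, with COH1 as the positive control. Methylation will be confirmed by resistance of genomic DNA to Cfr13I for 1 h at 37°C, with BM110 DNA as the cleavable control.

Quantification. Cultures will be sampled at matched OD600. We will calculate ΔCt as Ct(nanR) − Ct(gyrA), subtract the mean ΔCt of COH1, and express the result as 2^−ΔΔCt.

Reporting. Carriers and noncarriers will be summarized separately and then compared. BM110 will appear among the noncarriers, and the carrier COH1 will serve as the lineage reference.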